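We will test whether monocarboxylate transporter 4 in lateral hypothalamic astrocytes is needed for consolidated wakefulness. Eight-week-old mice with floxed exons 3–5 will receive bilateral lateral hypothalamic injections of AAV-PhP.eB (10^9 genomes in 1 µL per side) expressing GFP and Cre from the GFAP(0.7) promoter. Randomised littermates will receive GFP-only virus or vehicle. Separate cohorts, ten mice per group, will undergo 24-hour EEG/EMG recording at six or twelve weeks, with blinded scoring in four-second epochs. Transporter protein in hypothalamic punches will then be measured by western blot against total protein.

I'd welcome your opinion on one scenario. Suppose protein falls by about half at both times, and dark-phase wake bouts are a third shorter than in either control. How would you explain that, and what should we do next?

My first thought is that MCT4 exports lactate from astrocytes, and nearby orexin neurons can use lactate to sustain the firing that stabilises wakefulness. Losing half the protein is plausible, since a punch includes untransduced astrocytes and tissue beyond the injection.

I do wonder about Cre reaching orexin neurons, because short GFAP promoters can leak and little Cre is needed for recombination. To explain the phenotype, though, those neurons would have to depend on their own MCT4. Neurons mainly use MCT2, while brain MCT4 is predominantly astrocytic. Even appreciable leakage would therefore delete a gene they barely use, and could hardly account for halving the protein. I consider this explanation unlikely.

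Could Cre itself injure the tissue? GFP-only virus does not control for that, but it would take substantial local dysfunction or orexin cell loss to shorten bouts by a third. The modest dose and an effect that does not worsen between six and twelve weeks make this a secondary concern.

I would read the result as evidence that astrocytic MCT4 in the lateral hypothalamus is needed for normally consolidated wakefulness, probably by supplying lactate to orexin neurons. Next I would test that mechanism by infusing L-lactate locally during dark-phase EEG recording, against a control matched for pH and osmolarity, and by recording orexin neurons in slices. I expect reduced firing and short bouts to improve with lactate. Alongside this, I would map GFP and MCT4 loss, count orexin neurons, and give the Cre virus to non-floxed mice.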